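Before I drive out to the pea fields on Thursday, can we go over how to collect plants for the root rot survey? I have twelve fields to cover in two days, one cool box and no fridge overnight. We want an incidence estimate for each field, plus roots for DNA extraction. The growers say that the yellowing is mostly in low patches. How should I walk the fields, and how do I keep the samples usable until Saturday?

Walk a W across each whole field, digging five plants at each of ten evenly spaced stops, regardless of appearance. Rinse and score roots there for incidence. Sample low patches separately and estimate their area, since targeting them inflates the figure. Allow an hour per field.

For DNA, I'd dry the roots, as one cool box won't reliably stay cold until Saturday. Blot short pieces, including lesion margins and laterals, and seal them in labelled paper envelopes inside bags with at least ten times their weight of indicating silica gel. Replace spent gel each evening.

Save the cool box for any roots you want to culture, adding fresh ice daily. Bleach and rinse scissors between samples, and clean your spade and boots between fields.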